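To learn what a bacterial stress signal does, researchers mutate its binding site on RNA polymerase. The traditional mutant survives DNA damage fairly well, so the site seems minor. Yet disrupting the pocket more thoroughly leaves cells far more sensitive, possibly because the traditional mutant still binds some signal.

To measure a reporter phosphatase in mice, researchers suppress native phosphatases with heat and an inhibitor. In kidney, an unidentified enzyme can withstand both, and its activity gets credited to the reporter.

In each case, a treatment is mistaken for total removal.

Exercise

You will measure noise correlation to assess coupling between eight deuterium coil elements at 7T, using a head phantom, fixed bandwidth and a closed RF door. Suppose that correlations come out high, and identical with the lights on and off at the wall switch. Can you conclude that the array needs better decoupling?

Solution

The control assumes that a disabled source contributes nothing, so anything it still contributes will be blamed elsewhere. The switch corresponds to the traditional mutation, whose small effect makes its target look unimportant. The array corresponds to the reporter, credited with another source's signal.

Darkened lighting may still emit at 46 MHz, probably from powered drivers. Interference reaching several elements can raise their correlation in both states, and you might rebuild a sound array. The conclusion is therefore premature.

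Unlike the kidney enzyme, this suspect is easily removed. Have facilities identify the lighting breaker, possibly in the technical room, and confirm that switching it leaves safety systems working. Record noise without transmitting with lights on, switch off and breaker off, then repeat to exclude drift. Compare standard deviations, spectra and covariance against breaker off. If isolation changes them, assess the array with the breaker off throughout.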